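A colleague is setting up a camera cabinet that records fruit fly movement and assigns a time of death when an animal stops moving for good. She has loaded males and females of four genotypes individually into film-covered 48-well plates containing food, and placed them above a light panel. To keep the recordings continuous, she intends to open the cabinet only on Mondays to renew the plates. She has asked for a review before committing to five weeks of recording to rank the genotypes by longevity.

Move all the flies to fresh plates every 2–3 days, even though this interrupts the recording. A sealed well of moist food collects condensation as it ages, and the merging droplets appear to kill flies. The camera will log those accidents like any other death. Because genotypes differ in susceptibility, Monday-only changes could rank them by tolerance of wet housing. The extra space in 48-well plates gives no protection and may reduce survival late in life.

The revised procedure is as follows.

1. Book transfers for Monday, Wednesday and Friday. If that is too much work, record fewer plates.
2. Switch to 96-well plates with about 170 µL of food per well. Apply the film only once the food is cool and its surface is dry.
3. Cut a cross above each well and transfer by aspirator, without anesthesia. Keep each fly in the same position so that its recordings join up.
4. Circulate the cabinet air with fans and make the lighting uniform, since temperature differences could promote condensation.
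5. At every transfer, log droplets and whether dead flies are wet or stuck.
6. For each day since transfer, calculate deaths that day divided by flies alive at its start. A rate that repeatedly climbs with plate age and falls after replacement points to the housing.
7. Allow longer recordings only after a full five-week pilot of every genotype and sex, with replicate plates on weekly and frequent changes beside conventional vials. A one-week pilot can miss harm to old flies. Use the interval that the most sensitive group needs for everyone, and doubt any genotype gap that narrows with frequent changes.

The supporting evidence covers only males of a few strains. Condensation remains the likely cause, without having been isolated, and frequent changes may not restore full lifespan. The vials will show how much of a shortfall remains.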